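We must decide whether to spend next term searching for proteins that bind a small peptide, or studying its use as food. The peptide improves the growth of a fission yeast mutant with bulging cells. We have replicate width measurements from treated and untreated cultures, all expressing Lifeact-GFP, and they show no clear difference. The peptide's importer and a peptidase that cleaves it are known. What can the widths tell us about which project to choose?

Let D be the mutant's excess width. Suppose, as a simple model, that Lifeact removes a fraction f by altering actin dynamics, and the peptide removes a fraction p of the remainder. Untreated minus treated width is then pD without the reporter, but pD(1 − f) with it. As f approaches one, even an effective peptide appears inert.

Therefore, measure calcofluor-stained mutant and wild type with and without reporter and peptide. Estimate masking, pDf, as untagged rescue minus tagged rescue, with a confidence interval across biological replicates. This check matters because masking rests on evidence from one mutant. Use untagged cells if baseline or response shifts.

Next, p may be small because cleavage keeps the intact peptide scarce. Delete the peptidase, measure growth across twofold dilutions, and reimage at an effective dose beside untreated double mutants. Stronger rescue favors the binding search, a higher required dose favors nutrition, and no change is ambiguous. Before committing to the search, confirm that the cleavage products rescue poorly and that deleting the importer abolishes rescue.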